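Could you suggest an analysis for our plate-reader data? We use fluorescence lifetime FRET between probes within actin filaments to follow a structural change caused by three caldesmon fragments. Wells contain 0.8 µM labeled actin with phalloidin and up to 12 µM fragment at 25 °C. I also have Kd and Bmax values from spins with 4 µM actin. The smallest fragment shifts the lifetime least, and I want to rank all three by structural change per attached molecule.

Your ranking depends on how much of each fragment is attached in those wells, so measure that first. Constants fitted at 4 µM actin are apparent values and may mispredict binding at 0.8 µM, whatever instrument reads the response.

1. Prepare all three titrations as you would for the plate, with the same probes, phalloidin and buffer, and spin at 25 °C. Use five times your usual volume to recover the same amount of actin.
2. Subtract the fragment that sediments without actin, and calculate v as moles of pelleted fragment per mole of pelleted actin.
3. Plot the FRET change against v, and compare initial slopes to rank the effects per molecule.
4. Overlay the old binding predictions on the new measurements.

If the smallest fragment reaches only half its predicted occupancy, the old constants would halve its slope. Accounting for ligand depletion is necessary, but cannot repair constants that have changed. The evidence for this problem is narrow and its mechanism unknown, so apply no blanket correction. Agreement in your overlay clears only the fragment and range tested.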